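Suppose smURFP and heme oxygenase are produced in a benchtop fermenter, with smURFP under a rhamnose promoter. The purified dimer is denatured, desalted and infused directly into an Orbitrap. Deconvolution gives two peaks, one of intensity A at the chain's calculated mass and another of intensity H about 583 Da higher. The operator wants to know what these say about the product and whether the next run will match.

Denaturation separates chains but preserves covalently attached biliverdin. Given similar ionization, the loaded fraction is therefore f = H/(A + H). Dimers average 2f chromophores, and both sites can fill.

If cells make P chains but supply only B attachable biliverdins, f cannot exceed the smaller of B/P and 1. While supply is limiting, reducing P raises that bound, so no fixed stoichiometry predicts the peaks. Supply limitation is an inference, so test this promoter with tenfold less rhamnose, recalculate f, and choose the dose by loading as well as yield.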